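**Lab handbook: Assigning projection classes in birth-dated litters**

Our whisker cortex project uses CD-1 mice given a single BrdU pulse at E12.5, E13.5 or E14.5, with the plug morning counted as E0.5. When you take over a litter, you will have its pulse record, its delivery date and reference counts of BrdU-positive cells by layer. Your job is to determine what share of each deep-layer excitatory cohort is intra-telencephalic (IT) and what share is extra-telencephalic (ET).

1. **Identify IT neurons by filling the corpus callosum.** Never assign them from a lack of subcortical tracer. Small internal capsule or peduncle injections mainly label E13.5-born neurons and miss the non-callosal E12.5 cohort. Calling that cohort IT can reverse the apparent birth order.

2. **Book surgery for P5.** Many IT neurons have callosal axons only temporarily. Waiting for maturity loses about two thirds of layer 6 labeling.

3. **Pilot the coordinates.** Start 1.0 and 1.4 mm behind bregma, 0.5 mm lateral, and confirm that tracer is confined to the tract two hours later. Deposits in cortex reach only some of the axons.

4. **Saturate the tract.** Deliver about 460 nl of 0.5% fluorescent cholera toxin B per site across depths of 1.05–1.35 mm, at no more than about 9 nl per second. Every IT neuron left unfilled inflates the ET estimate.

5. **Give some pups a second color subcortically.** Almost no cells should carry both colors, which checks specificity.

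6. **Inspect the opposite hemisphere at P10.** Most upper-layer and layer 5A neurons and roughly 30% of layer 5B and 6 neurons should be labeled, with CTIP2-positive cells largely spared. Reject poor fills because their negative cells are uninformative.

7. **Count by layer and pulse date.** The IT fraction equals tracer-positive, BrdU-positive excitatory neurons divided by all BrdU-positive excitatory neurons. Call deep-layer negatives presumptive ET, since the label's completeness is less certain than its specificity.

8. **Check the timing.** Traced ET births should peak at E13.5. Always retain E14.5, which supplies most layer 5 IT neurons and about half of those in layer 6.

9. **List cells missed by both tracers separately.** Stain for TLE4, because they may be a distinct layer 6 population. Do not infer ET subtypes or adult connections, since this procedure resolves neither.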